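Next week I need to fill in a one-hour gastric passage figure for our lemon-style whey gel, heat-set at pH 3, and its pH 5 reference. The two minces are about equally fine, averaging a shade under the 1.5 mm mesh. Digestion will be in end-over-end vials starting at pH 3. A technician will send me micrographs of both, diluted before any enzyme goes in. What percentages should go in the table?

Those micrographs come from diluted, undigested fragments, while passage comes from digesta meeting a mesh. At one hour, the reference passes completely, but pH 3 gel leaves roughly a fifth of its nitrogen behind despite looking fine enough. Clumping might explain that, though it's unproven.

So I'll sieve duplicate vials early and at the hour, giving each the same small rinse. I'll take filtrate nitrogen, subtract the enzyme and fluid blank, and express it as a percentage of fresh mince nitrogen. If that contradicts the micrographs, my table gets the sieve figure and the digestion method.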